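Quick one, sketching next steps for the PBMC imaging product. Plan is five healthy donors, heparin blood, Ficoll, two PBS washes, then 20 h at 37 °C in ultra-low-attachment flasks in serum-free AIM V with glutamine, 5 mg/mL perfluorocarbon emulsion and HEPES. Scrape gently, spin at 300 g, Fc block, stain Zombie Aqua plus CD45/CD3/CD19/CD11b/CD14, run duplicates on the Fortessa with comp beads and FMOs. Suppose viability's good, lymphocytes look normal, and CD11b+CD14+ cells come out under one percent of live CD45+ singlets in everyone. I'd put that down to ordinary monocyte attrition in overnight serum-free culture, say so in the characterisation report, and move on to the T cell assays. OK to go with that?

Monocytes usually make up roughly 10 to 20 percent of PBMCs, so I am trying to explain a fall of tenfold or more in every donor. Some overnight loss is normal, but AIM V generally supports monocytes, and near-total disappearance in 20 hours would surprise me. Good viability offers little reassurance, since lymphocytes dominate that figure and disintegrated cells are not counted.

They could have been lost during isolation, but Ficoll and two washes normally retain plenty. They could be stuck to the flask, although the low-attachment surface and scraping make that less likely as the whole explanation. CD14 can also fall with culture or activation, which would leave CD11b-positive cells outside the double-positive gate.

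What most distinguishes monocytes here is that they are phagocytes sitting in 5 mg/mL of emulsion. Perfluorocarbon is dense, so loaded cells should pellet at 300 g, and I doubt they were poured away. However, a cell packed with droplets can have much higher side scatter, putting it off scale or outside the scatter and singlet gates. Extra autofluorescence could also push it into the Zombie Aqua dead gate. Alternatively, heavy uptake could really kill it. Lymphocytes take up far less and would look normal either way. For an imaging product, the missing cells might therefore carry most of the label, or reveal selective toxicity, and nothing in this design separates either possibility from ordinary attrition.

I would hold off on that explanation and do two things. First, re-examine ungated events, plotting CD14 and CD11b against side scatter and including those piled on the axis. Second, compare fresh cells with cultures from the same donors with and without emulsion, using absolute counts and a lower side-scatter voltage. Report attrition only if the emulsion-free cultures lose monocytes similarly. I am confident the attribution is premature, and moderately confident that loaded monocytes are escaping your gates.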